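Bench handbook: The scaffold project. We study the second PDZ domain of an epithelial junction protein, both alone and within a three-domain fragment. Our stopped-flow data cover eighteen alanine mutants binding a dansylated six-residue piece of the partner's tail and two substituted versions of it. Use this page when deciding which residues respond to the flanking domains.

1. Rerun candidates and near-zero controls in both constructs with a longer native tail. Distal couplings can vanish on extension, even those seen at both peptide positions.
2. Complete every cycle, because unchanged affinity does not guarantee unchanged coupling.
3. Compute RT ln[(Kd protein mutant × Kd peptide mutant)/(Kd wild type × Kd double mutant)], then subtract isolated from three-domain values to compare constructs at each length.
4. Credit the flanking domains where differences exceed error at both lengths. Report those that vanish as ligand-specific, since length or dye position could be responsible.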